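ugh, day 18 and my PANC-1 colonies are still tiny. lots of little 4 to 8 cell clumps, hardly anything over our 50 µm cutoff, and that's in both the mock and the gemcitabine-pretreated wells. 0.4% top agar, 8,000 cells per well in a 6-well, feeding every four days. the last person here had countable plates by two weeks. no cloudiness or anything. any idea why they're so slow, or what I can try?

With mock wells stalled too, I'd suspect the cells' starting condition or the gel rather than gemcitabine. In order:

1. The cells went in stressed. Mock cultures easily overgrow during pretreatment. Use a low-passage, mycoplasma-negative vial, harvest at about 70% confluence and trypsinize briefly.
2. The gel was too stiff or hot. Try 0.3 to 0.35% over a 0.6% base, mixing cells in at 37 to 40°C. Low-melting agarose makes that easier.
3. The medium is too lean. Agar made in water needs 2x medium, with 10% FBS final in both layers. Feed 0.5 mL twice weekly, keep plates humid, and try another serum lot if yours has changed.
4. The density is marginal. Your 8,000 is reasonable, but 20,000 may help slow cells.

For the quickest comparison, plate your current cells and a fresh thaw in 0.3% and 0.4%, plus 500 cells per well on plastic. Poor growth on plastic too implicates cells or medium, while failure only in agar points first to the gel. You should see differences within 7 to 10 days. If you pretreat in reduced serum, also compare mocks from that medium and from 10% FBS, since low serum beforehand may suppress colonies even in full-serum agar, though I don't know that PANC-1 is sensitive. If everything stalls, check your predecessor's exact agar, serum and cell stock.

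Meanwhile, photograph a few marked fields now and in five days. If the clumps are growing, continue to day 28. If not, start over, and don't lower the cutoff to rescue them.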